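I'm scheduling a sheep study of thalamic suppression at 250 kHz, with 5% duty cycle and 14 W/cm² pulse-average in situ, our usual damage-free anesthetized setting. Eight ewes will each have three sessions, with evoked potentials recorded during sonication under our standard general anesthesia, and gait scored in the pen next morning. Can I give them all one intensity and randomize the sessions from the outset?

Yes, and here is what I checked. An anesthetized dose reused in a study with behavioral scoring can be troublesome, because sparing tissue doesn't mean that a conscious animal will put up with it. Awake sheep commonly shake their heads at this intensity, for unknown reasons, and need individual reductions. But that requires them to be awake while the beam is on. Yours are anesthetized for every exposure, and the gait scoring involves no ultrasound.

Keep 14 W/cm² for all eight, with no additional dose-finding visits. Randomize the order of on-target, off-target and no-ultrasound sessions within each ewe, hold the anesthetic regimen constant, and use the same intensity at both sonicated sites.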